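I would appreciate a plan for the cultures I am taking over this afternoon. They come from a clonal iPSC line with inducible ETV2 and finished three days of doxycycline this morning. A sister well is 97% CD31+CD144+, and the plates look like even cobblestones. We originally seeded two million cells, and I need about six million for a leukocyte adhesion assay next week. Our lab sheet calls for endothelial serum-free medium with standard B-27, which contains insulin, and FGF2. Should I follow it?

Yes, follow the sheet. Insulin is a concern during the three days when ETV2 is converting pluripotent cells. At that stage it can lower purity, which is the reason for inducing crowded cultures in unsupplemented DMEM/F12. That effect varies between laboratories, so check it side by side if you later set up inductions yourself.

Your cells have finished induction and are already 97% double-positive. They now need to multiply, and standard B-27 is appropriate. Withholding supplements would only cost you cells.

1. Coat your vessels with collagen IV. Allow about 33 cm² for each million cells you expect to harvest.
2. Prepare human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. There is no need to order the insulin-free supplement. Serum-containing EGM2 is usable, but tends to give fewer cells and slightly lower purity.
3. Dissociate the cultures today, count viable cells and replate at about 30,000 cells/cm². You do not need to sort.
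4. Check attachment tomorrow, and feed with the same medium on your normal schedule.
5. On day 5, count again and repeat the CD31/CD144 stain. Purity should remain very high. A reasonable planning figure is four endothelial cells per stem cell originally seeded, or about eight million for you, but rely on your own count.
6. Passage at confluence if the assay is still several days away. Growth slows as the cultures approach two weeks, so avoid unnecessary delay.
7. Use spare cells to confirm acetylated LDL uptake and cord formation. Also compare ICAM1 with and without TNF-α, since leukocyte adhesion depends on the cells responding to activation.
8. Seed the assay plates early enough to form continuous monolayers, and include unstimulated wells to measure background adhesion.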